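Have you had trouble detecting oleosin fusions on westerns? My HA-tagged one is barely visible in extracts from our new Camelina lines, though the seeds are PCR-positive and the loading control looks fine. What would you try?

Oleosin fusions are often hard to blot, and my first suspect is extraction. They float off with the fat pad when you clear a seed homogenate, while a soluble loading control stays behind and looks fine. I'd work through these in order.

1. Recover the droplet protein. Grind about 10 mg of seed directly in 200 microliters of buffer containing 2 to 4% SDS and 50 mM DTT, adding 6 M urea if needed, before any spin. If oil smears the lanes, precipitate with cold acetone and redissolve in SDS buffer.

2. Avoid aggregation. Hydrophobic proteins can clump when boiled, so use 37 degrees for 30 minutes, and blot the stacking gel once to look for trapped signal.

3. Check the transfer. For a small fusion, use 0.2 micron PVDF and a shorter transfer, with a second membrane behind it. Include a known HA-tagged protein to test the antibody.

4. Screen for expression. PCR only shows that the DNA is present, and independent lines vary widely. Test eight to ten lines, allowing for segregation, and run RT-qPCR on mid-maturation seeds if all are weak.

5. Consider cleavage. Add protease inhibitors and compare developing with dry seed. An antibody against the fusion partner can reveal protein that has lost its tag.

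The quickest test is to homogenize one batch in cold detergent-free buffer with 0.4 M sucrose, spin at 10,000 g for 15 minutes, and blot equivalent shares of fat pad, supernatant and pellet beside a direct SDS extract and wild type. A strong fat pad band means you were discarding it. On a Coomassie gel, native oleosins at roughly 15 to 24 kDa confirm droplet recovery, making them a better control.

If it stays faint despite good transcript levels, load washed, acetone-delipidated oil bodies to concentrate it. Should that fail, try a triple HA tag or the opposite terminus, testing transiently in Nicotiana benthamiana with a constitutive promoter before making more lines.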